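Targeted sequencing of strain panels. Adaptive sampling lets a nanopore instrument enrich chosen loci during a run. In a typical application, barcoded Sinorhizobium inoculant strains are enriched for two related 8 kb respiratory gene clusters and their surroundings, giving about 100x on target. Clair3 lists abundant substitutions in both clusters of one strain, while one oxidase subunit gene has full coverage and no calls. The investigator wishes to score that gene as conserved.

Enrichment does not ensure correct placement. Long repeats with dense variation can swap reads during alignment, hiding true SNPs from most callers in mixed pileups of normal depth.

Compare allele fractions in both clusters with those in single-copy targets. Repeat the calling with the appropriate Medaka model, treating its benefit as lightly supported. The essential test is to reconstruct each cluster from reads anchored in unique flanking sequence, or by spanning assembly. Score the gene as conserved only when this gives unmixed reference support; otherwise score it as unresolved.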